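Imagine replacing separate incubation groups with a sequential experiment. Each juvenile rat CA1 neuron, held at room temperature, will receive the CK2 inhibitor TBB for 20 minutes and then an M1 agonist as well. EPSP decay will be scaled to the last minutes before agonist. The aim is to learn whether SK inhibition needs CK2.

**What does this scaling miss?**

It hides the slowing that CK2 inhibitors produce alone, which with TBB persists under SK blockade. Labs report differing outcomes, so check raw decay against time-matched vehicle.

**Would an absent agonist response establish CK2 dependence?**

No. In TBB, the EPSP response can disappear while the agonist still approximately halves somatic SK current.

**What should you measure instead?**

Record tail currents, subtract the apamin-resistant part, and compare the fraction surviving agonist between inhibitor and vehicle. Use that to judge CK2 dependence at the soma only.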